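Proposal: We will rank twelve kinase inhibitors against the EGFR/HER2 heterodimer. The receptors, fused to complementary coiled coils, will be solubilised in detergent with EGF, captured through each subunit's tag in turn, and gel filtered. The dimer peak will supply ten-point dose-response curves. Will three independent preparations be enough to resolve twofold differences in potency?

Review: The answer depends on what the peak contains, and its position reports only size. When related particles travel together, we tend to credit the whole fraction to the one we wanted. A supposedly mitochondrial pellet from moth thorax, for instance, carries abundant nuclear DNA, possibly because small or broken nuclei sediment there too.

Here EGF drives EGFR to pair strongly with itself, making a dimer about as large as yours. A compound that inhibits those homodimers could rank too high, and would do so in every replicate.

Coiled coils, two affinity steps and gel filtration can still leave about one homodimer per heterodimer. That estimate is thinly supported, and how they get through is unknown, so measure each pool before fixing the replicate number. Obtain the EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. With only these two dimers present, the heterodimer fraction is 2/(R + 1). Run matched curves on EGFR alone and subtract its weighted contribution at each dose.

Then retest the leading compounds with EGFR's dimerization arm, precursor residues 266–281, replaced by a flexible linker. This disrupts homodimers while sparing HER2 binding and phosphorylation. The variant is unvalidated for purified assays, so measure its composition too.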